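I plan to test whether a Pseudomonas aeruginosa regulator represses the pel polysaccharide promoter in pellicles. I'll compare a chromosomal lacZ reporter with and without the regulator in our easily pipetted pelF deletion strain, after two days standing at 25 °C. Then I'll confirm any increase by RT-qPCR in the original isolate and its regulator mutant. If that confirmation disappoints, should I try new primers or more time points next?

Between your first measurement and your second, you change the host as well as the assay. A stock with a disabled pathway is easily treated as neutral, but what remains of that pathway can still shape the result. E. coli K-12, for example, makes no O-antigen surface sugar, yet its leftover O-antigen genes can hinder the attachment of foreign sugars to proteins, possibly by competing for precursors.

Your pelF strain also retains most of an interrupted sugar pathway. If that exaggerates the regulator's influence, a flat qPCR result could be correct, and you would spend weeks troubleshooting it.

A matrix gene deletion can give a regulator an effect on that locus's promoter that nearly disappears in intact cells. This happens with one Vibrio fischeri regulator, for unproven reasons, so in Pseudomonas it is only a suspicion. To settle it, put the same reporter into wild type, the regulator mutant, the pelF mutant and the double mutant, and assay all four together under pellicle conditions. Homogenize whole cultures, normalizing all to total protein if clumps remain. Should the effect appear only without pelF, rebuild those strains to exclude secondary mutations. If it persists, call it background dependent, and describe normal pellicles from the intact pair.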